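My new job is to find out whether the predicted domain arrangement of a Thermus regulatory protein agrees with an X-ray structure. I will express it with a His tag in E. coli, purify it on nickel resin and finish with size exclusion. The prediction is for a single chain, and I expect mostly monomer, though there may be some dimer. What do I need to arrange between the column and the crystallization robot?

I should give each peak its own screen on the day I purify it. A single-chain prediction tempts me to take just the monomer, but it cannot tell me which species will pack into a crystal. At least one other His-tagged bacterial protein reportedly yields crystals only from the dimer, which starts as the smaller peak. If mine is similar, keeping the main peak alone leaves me with no structure to compare.

I will therefore collect monomer and dimer separately, concentrate each, and go directly to the robot. Around 15–20 mg/mL works for that other protein, so I can try it if mine stays soluble. I will not favour either pool until I see crystals.

Leftovers will be flash-frozen in liquid nitrogen. That seems a reasonable way to keep them, and I will verify it by crystallizing a thawed aliquot before I depend on the stock.

What if the dimer works and I run short? In the reported case, about three days at 4 °C makes dimer the larger peak, which sounds like free material. However, that protein also gradually loses its ability to crystallize in the fridge. The cause has not been pinned down, so I cannot assume that another column run would rescue it. I could spend my entire reserve making useless dimer.

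I can limit that risk. Once a hit repeats, I will set several drops with fresh dimer and put a small amount of the same preparation's monomer pool at 4 °C. Three days later I will separate it and immediately set its dimer, matching both the concentration and the crystallization condition. If it does equally well, I will try ageing more. If it falls short, I will grow new cells.

Today I will reserve the column and robot for the same date, with enough plates for two pools.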